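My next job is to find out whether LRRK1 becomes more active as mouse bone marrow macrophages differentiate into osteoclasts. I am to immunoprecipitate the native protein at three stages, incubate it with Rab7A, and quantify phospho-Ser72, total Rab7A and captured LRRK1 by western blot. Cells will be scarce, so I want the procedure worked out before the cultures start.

I need the kinase to keep working after I extract it, which makes detergent my first decision. I would normally reach for 1% Triton X-100. For GFP-LRRK1 from HEK293 cells, though, Triton gives lower activity than CHAPS while recovering about the same amount of protein. Whether native mouse LRRK1 suffers likewise is not established, but changing costs little, and endogenous LRRK1 is active after CHAPS lysis. I won't spend scarce cells comparing detergents.

I also need phosphatase inhibitors at harvest, since the enzyme's activity depends on its phosphorylation. A control IgG pull-down will show what the beads contribute, and I can run active and kinase-inactive recombinant LRRK1 as benchmark and assay background.

LRRK1 abundance might change during differentiation, so I will compare (phospho-Rab7A / total Rab7A) / LRRK1 signal, keeping reactions and exposures linear. That ratio handles differences in amount, but could not restore activity lost during preparation.

I will make up 0.3% (w/v) CHAPS lysis buffer for all three stages, along with fresh washes containing no Triton.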